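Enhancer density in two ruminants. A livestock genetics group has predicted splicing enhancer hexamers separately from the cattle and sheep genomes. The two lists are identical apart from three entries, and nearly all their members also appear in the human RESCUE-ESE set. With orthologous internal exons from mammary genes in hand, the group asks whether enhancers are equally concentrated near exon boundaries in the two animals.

Separately predicted lists can distort a comparison when one contains many motifs of its own with unusual composition. A large C-rich, A-poor fraction that favours amino acids avoided near boundaries can make ordinary exons seem to lack enrichment. These ruminant lists have no such fraction. They are practically the same list, and they largely coincide with a well-validated mammalian set. Each animal can be scanned with its own predictions in the ordinary way.

1. Keep one copy of each internal coding exon, so that genes with many annotated transcripts do not receive extra weight.

2. Define a flank at each end and a central core, using the same widths in both animals. Retain orthologous pairs in which both exons are long enough for the regions not to overlap.

3. Move a six-base window along the sense strand one base at a time. Count every window that matches the animal's list, including overlapping matches.

4. Calculate density as matches divided by windows. A region of length L has L − 5 windows, so a 50-base flank has 45.

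5. Pool the counts for each region and divide each flank's density by the core density. A ratio above one indicates boundary enrichment. Keep the 5′ and 3′ ends separate, because they need not behave alike.

6. Compare the cattle and sheep ratios. Resample orthologous gene pairs to obtain an interval for the difference, since exons from one gene are not independent.

7. If a secondary test is wanted, shuffle synonymous codons and scan again. This test is conservative, because enhancer signal carried by amino acid choice remains in the shuffled background.

The outcome can be read as a comparison of the animals' exon sequences. It concerns predicted sites, and showing that any particular site promotes splicing would require an experiment.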